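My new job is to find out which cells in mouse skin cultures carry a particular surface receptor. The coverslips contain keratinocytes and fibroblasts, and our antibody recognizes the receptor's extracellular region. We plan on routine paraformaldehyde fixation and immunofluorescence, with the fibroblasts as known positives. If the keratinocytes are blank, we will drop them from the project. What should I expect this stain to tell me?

I expect fibroblast signal, but it won't prove that the receptor is detectable in keratinocytes. In fly larvae, one Basigin antibody can miss the epidermis after fixation while still labeling neurons, yet it labels the epidermis when applied live. The reason is unknown, and I can't predict the same for mouse cells. Still, our epitope is extracellular and a negative would end a line of work, so the risk deserves a test.

I'll give sister coverslips the primary either after fixation or while alive, in the latter case without detergent and followed by rinsing and fixation. Dilution, later permeabilization and imaging will match, and each order gets a no-primary control. I'll score the keratinocytes themselves.

If they stain after fixation, I'll keep our routine, which also reaches intracellular pools. If they stain only live, I'll switch once knockdown in keratinocytes reduces that signal. If neither works, I'll try a different detergent and a second antibody before calling the receptor absent. Until then, the keratinocytes stay in the project.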